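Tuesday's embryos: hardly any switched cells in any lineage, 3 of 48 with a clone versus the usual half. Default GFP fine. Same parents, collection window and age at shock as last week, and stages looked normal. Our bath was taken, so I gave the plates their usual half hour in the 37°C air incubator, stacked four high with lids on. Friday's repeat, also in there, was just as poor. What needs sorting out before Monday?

The heat shock needs sorting out, because the embryos almost certainly never got warm enough for long enough. Air transfers heat far more slowly than water, and a stack of lidded agar plates can spend the whole half hour warming up. That would give little Flp and few switches in every lineage, with normal GFP and development. Friday's repeat shared the same problem, so it gives you no reason to suspect the flies.

Before Monday:

- Book the bath and return to exactly the method that worked, checking 37°C with a separate thermometer.
- If it is taken, use an insulated box of 37°C water, or leave a deep tray of water in the incubator overnight. Seal the plates with Parafilm and put them in singly, with the agar side in full contact with the water and no air trapped underneath.
- If you want confirmation, put a fine probe at the agar surface of a spare plate in the middle of a stack, and compare it over 30 minutes with one in water. Start both at your collection temperature.

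On Monday, give the usual half hour in water. If you have spare embryos, split the collection and put some through the air incubator too. A return to about half with clones in the water group settles it. I wouldn't simply lengthen the air shock, since slow, uneven warming blurs the time of induction and so changes clone size.

If the water group is also poor despite a verified temperature, check that the parents carry hs-Flp, particularly if the cage has been topped up, and set up a fresh cross. Collecting a few virgins now would save you time in that event.

The clones you did get are usable for morphology, but keep both batches out of any comparison of clone frequency or size, as they may have been induced later than usual.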